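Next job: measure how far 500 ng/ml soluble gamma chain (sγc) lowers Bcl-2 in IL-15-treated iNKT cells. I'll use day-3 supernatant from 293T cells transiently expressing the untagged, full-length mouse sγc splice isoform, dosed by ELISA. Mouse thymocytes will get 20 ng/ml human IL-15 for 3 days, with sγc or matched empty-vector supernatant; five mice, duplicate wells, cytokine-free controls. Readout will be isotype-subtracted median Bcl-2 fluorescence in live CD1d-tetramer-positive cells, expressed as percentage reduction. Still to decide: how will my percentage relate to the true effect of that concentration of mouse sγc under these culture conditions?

Let's start with what reaches the cells. At roughly 80 to 100 kDa per glycosylated dimer, 500 ng/ml sγc is about 5 to 6 nM, against about 1.5 nM IL-15. That is a modest excess, so partial inhibition would be unsurprising, but it is the dose we want to test.

Could we be adding inactive monomer, which the ELISA would also count? To halve the effect, we would need to lose something like half the active material, or more near saturation. However, the cysteine that links the dimer is encoded in the splice isoform's own tail, which we have kept intact and untagged. Disulfide formation in the secretory pathway works essentially the same way in human and mouse cells, and 293T cells routinely secrete such dimers. A non-reducing blot could confirm it, but we have no reason to expect substantial failure.

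Next, does anything run out in three days? A 200 µl well holds roughly 2 × 10¹¹ IL-15 molecules. If a million thymocytes include ten thousand strong responders, each consuming a thousand molecules an hour, we lose about 10⁹, or under one percent. The more abundant sγc should also last, and the empty-vector supernatant matches the spent medium. Meanwhile, Bcl-2 turns over in roughly a day, so it has time to approach its new level.

Finally, we only measure survivors, and losing the cells lowest in Bcl-2 could shrink the difference. That would need substantial extra death with sγc. Partial inhibition of this generous IL-15 dose should leave considerable survival signalling, and live iNKT counts from the same samples will show any large loss.

We should therefore expect the percentage to be a fair estimate of the true effect of 500 ng/ml sγc under these conditions. We calculate it for each mouse against IL-15 plus empty-vector supernatant, and use the cytokine-free wells to show how much of the Bcl-2 depended on IL-15.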